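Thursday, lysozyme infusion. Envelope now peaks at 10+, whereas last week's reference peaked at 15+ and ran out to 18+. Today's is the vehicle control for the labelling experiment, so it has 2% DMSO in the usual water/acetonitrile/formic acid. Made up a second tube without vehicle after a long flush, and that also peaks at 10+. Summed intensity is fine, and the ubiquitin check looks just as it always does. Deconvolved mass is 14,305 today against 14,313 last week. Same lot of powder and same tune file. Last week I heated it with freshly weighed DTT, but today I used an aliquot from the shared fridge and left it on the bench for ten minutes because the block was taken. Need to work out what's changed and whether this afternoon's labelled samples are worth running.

The reduction didn't work today. Lysozyme with its four disulfides intact is 14,305, and reducing them adds eight hydrogens to give 14,313. The disulfides keep it compact, which explains the 10+ envelope. The vehicle-free tube clears the DMSO, and ubiquitin clears the instrument.

The missing heat is the likeliest cause, since ten minutes at room temperature would barely touch those buried disulfides even with good DTT. The fridge aliquot may also have oxidised. I should check that I added it before the acid, too, because DTT does very little at low pH.

I'll repeat last week's prep with freshly weighed DTT. If my notes are thin, 10 mM in 50 mM ammonium bicarbonate at about pH 8 for 30 to 45 minutes at 60 °C is a sensible start, and a water bath or PCR machine will do if the block is still taken. Reduced lysozyme aggregates readily, so I'll keep it dilute and acidify promptly. A heated tube with the fridge aliquot alongside will show whether that stock needs binning. If fresh DTT and heat still fall short, I'll reduce in 6 M guanidine and desalt before infusing.

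The labelled samples are worth running once a new vehicle control gives 14,313 and the high charge states return. If the label targets cysteine and went on after today's failed reduction, I need to remake them, because there were no free thiols to react. Excess DTT must come out before labelling or it will consume the reagent. If the label targets something else and reduction is only for the readout, I can reduce what I have alongside the control, provided the adduct survives heat and DTT. I'll hold back half of each in case it doesn't.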